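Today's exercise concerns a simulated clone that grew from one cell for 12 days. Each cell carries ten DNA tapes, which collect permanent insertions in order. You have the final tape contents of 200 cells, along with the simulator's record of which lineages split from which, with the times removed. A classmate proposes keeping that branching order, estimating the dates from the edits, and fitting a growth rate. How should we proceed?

We should do as your classmate says. Dating a fixed tree with an editing model can inflate growth when the branching order comes from clustering, such as UPGMA, probably because misplaced cells force their supposed ancestors too early. Our branching order comes from the simulator itself, so no cell is misplaced, and searching other trees would gain nothing. Hold the topology fixed, set the origin to 12 days, and estimate the dates under a sequential editing model with a birth-death-sampling prior. Then report birth rate minus death rate, with its interval.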